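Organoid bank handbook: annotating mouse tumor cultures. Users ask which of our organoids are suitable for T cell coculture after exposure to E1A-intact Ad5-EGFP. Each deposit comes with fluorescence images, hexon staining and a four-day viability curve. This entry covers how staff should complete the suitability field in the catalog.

1. Blot for E1A at 24 and 48 hours, using up to 1,000 PFU per cell. The deposited assays miss infections that stall early.
2. Include permissive human cells to verify detection and immediately washed organoids to expose carryover.
3. List every culture making new E1A as a candidate, because dark, intact cells can still raise MHC I and CD80. Reject only top-dose negatives with valid controls.
4. Measure both markers regardless of EGFP. Their rise, with tumor response, is known from one mouse line and needs checking in organoids.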